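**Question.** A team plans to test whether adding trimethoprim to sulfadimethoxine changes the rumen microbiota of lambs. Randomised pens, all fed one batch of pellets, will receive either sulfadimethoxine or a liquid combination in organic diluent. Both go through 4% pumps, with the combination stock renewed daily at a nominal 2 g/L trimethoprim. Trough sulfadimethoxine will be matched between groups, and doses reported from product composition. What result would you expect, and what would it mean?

**Model answer.** Diet is the familiar confounder in microbiota work, but all pens share the same feed. More important is that the treatment contrast rests on an unmeasured ingredient, presumed to accompany a measured one through a concentrated stock and a distribution system.

Substances sold together keep their individual solubilities. If one cannot stay in solution along the route, the mixture delivered differs from the mixture bought, and monitoring its companion gives false reassurance.

Here the vulnerable ingredient is the one being tested. From stock of this strength, trimethoprim can reach the trough at approximately 5% of target while sulfadimethoxine is close to its own. Precipitation is the probable explanation, although unconfirmed. Organic diluent does not guarantee delivery, and the shortfall can precede any visible deposit. Both groups may therefore drink nearly the same treatment, and little or no difference would be unsurprising. Concluding that the intended trimethoprim dose leaves rumen microbes unaffected would be unjustified.

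The result can be interpreted only if each drug is assayed at the point of drinking. The team should measure both in the stock and several troughs, before every renewal and about 1, 4, 8 and 12 hours later. Each daily dose is that drug's concentration in mg/L times water intake in L/kg, summed over the intervals. If trimethoprim remains low, they should try weaker stock at a higher pump fraction, or another formulation, and confirm delivery by assay before comparing the groups.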